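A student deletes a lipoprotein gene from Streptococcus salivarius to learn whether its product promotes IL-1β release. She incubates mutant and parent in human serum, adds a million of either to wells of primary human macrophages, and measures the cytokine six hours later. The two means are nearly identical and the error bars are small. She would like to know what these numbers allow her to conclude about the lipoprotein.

Let N bacteria be added and a fraction u be ingested. If each internal bacterium elicits an amount a, release is R = N × u × a. At equal N:

R(mutant) / R(parent) = [u(mutant) / u(parent)] × [a(mutant) / a(parent)].

She wants the last ratio but has measured the product. Twice the ingestion with half the activity gives exactly one, however precise her replicates. Each unknown therefore calls for a measurement.

1. To establish N, she plates both inocula and compares growth in the assay medium. Opsonization can raise u unequally and also lower a, so she runs each strain with and without it in one experiment.
2. To isolate u, she spins bacteria onto the cells, waits about 30 minutes, and applies antibiotic for about an hour, checking that it kills both strains externally.
3. She washes, gently lyses and counts colony-forming units (CFU), giving percent uptake = 100 × intracellular CFU / inoculum CFU.
4. Load changes over time, so she holds parallel wells in antibiotic and later takes IL-1β and CFU from each, giving percent survival = 100 × later CFU / initial intracellular CFU.
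5. Fast killing makes u look too small, so she stains with different colors before and after permeabilization. Internal bacteria show only the second.

The equation itself assumed that internal bacteria drive release proportionally. More generally, R = E + f(L), where E comes from external bacteria and f is an unknown function of internal load L. Dividing R by CFU works only if E is negligible and f is proportional. The decisive step is thus to remove L or equalize it. She either compares both strains with and without a verified cytochalasin D block under each opsonization condition, or titrates inocula to matched L.

Excess internal mutant suggests masking if blocking lowers R or matching reveals a deficit. If blocking leaves R unchanged, she cannot credit uptake. If uptake, survival and release all match, no contribution is detectable at comparable load, although redundancy remains possible. For now, she can claim only similar release at equal opsonized input.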